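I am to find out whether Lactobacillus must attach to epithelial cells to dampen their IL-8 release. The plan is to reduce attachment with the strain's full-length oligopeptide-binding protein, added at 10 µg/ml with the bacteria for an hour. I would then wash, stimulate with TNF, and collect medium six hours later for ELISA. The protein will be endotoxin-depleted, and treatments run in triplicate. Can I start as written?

Everything downstream assumes that a complete surface molecule, supplied in solution, will bind on just one side of the contact. But if it keeps a site for each side, it can draw the two together. A treatment meant to separate them then does the opposite, and a distant readout won't reveal the switch.

For me, that would mean protein anchoring additional lactobacilli to the epithelium. My supposedly blocked wells would hold the most bacteria. If IL-8 stayed low, I would conclude that attachment is unnecessary, having actually increased it.

I can't start yet. An intact Lactobacillus adhesin can bind back onto bacteria and push adhesion up by an order of magnitude or more at this very concentration. Whether ours does needs measuring, so I'll stain bacteria and epithelial cells separately with tagged protein and compare each with antibody alone by flow cytometry.

If both are positive, I'll remove the N-terminal region and confirm that the remaining domain binds only the epithelial cells. Then I'll count attached bacteria with fragment, full-length protein and an irrelevant protein in parallel, starting across 0.1–10 µg/ml. The IL-8 experiment will use the fragment at a dose that demonstrably lowers attachment, with the full-length protein as a separate arm.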